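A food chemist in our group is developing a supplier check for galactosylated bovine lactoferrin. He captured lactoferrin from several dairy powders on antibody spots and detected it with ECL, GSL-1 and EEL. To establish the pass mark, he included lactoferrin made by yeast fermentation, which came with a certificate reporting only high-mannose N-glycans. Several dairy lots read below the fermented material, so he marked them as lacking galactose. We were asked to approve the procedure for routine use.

The procedure should not be approved with this pass mark. The certificate describes glycans, but it does not establish what the lectins will bind. All three can react with yeast protein showing only high-mannose N-glycans, and ECL and GSL-1 can respond more strongly to it than to galactosylated protein. Good dairy lots could fail as a result. This rests on limited evidence, with mixed experience among laboratories, so he should measure the fermented material against buffer and digested lactoferrin himself.

The revised procedure starts with a capture antibody against an unmodified peptide epitope, with its own glycans oxidized and blocked. Provided the epitope tolerates it, samples are boiled in 0.5% SDS for ten minutes to free lactoferrin from other milk glycoproteins, then diluted into nonionic detergent. An antibody probe confirms equal capture, and a dilution series identifies the range where signal grows with input.

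The essential change is to prepare negatives from the dairy lactoferrin itself. He should use β1-4-galactosidase for ECL and α-galactosidase with α-N-acetylgalactosaminidase for GSL-1. PNGase F can serve for any of the three lectins if the ligands are N-linked. Each digest needs a mock counterpart, independent proof of removal and another capture check.

Each lectin's pass mark is the mean of replicate digested wells plus three standard deviations. Any control well above buffer must be investigated before use. A lot must clear the mark and lose signal when digested.

Every lot also needs a high-mannose probe such as microvirin, particularly because bovine lactoferrin naturally carries these glycans. Where it binds, the three lectins are ambiguous, and a mannose-rich lot might pass falsely. Galactose should be certified only from galactosidase sensitivity or mass spectrometry. PNGase F sensitivity and sugar competition cannot identify it, while signal loss with Endo H points to high-mannose or hybrid glycans.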